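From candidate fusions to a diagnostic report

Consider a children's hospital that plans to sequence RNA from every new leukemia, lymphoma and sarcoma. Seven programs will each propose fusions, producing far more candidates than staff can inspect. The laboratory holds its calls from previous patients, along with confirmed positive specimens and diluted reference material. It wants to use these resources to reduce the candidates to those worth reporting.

A workable pipeline requires three programs to name the same gene pair, in either order. It then discards pairs present in over 10% of previous patients, same-strand neighbors under 200,000 bases apart, and calls for which no program finds four reads.

Stopping there sacrifices real fusions. The frequency rule consults only history, so it deletes a genuine fusion that looks common, however strong the present agreement. The evidence is limited to EML4-ALK in synthetic material, and the rate among patient drivers is unknown.

The essential safeguard is a list of known pathogenic pairs that bypass the filters whenever two or more programs agree. Listed pairs with one vote are reviewed separately, and every rescue is confirmed independently.

Because unlisted drivers remain vulnerable, the laboratory must also process its positives and dilutions without filters, with filters, and with filters plus the list. Each lost fusion's frequency, spacing and read support identify the rule responsible. A clean result clears only the pairs tested, so the hospital should retain the exemption regardless.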